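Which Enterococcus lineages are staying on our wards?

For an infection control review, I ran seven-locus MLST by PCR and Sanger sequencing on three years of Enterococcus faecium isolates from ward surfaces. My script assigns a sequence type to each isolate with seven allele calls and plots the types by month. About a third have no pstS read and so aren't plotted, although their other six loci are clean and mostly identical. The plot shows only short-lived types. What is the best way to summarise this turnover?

The same locus is missing in isolates that agree at the other six. That suggests an inherited feature, and E. faecium lineages lacking pstS are known. A script that insists on seven alleles removes every member of such a lineage, so your apparent turnover may be what remains after the longest resident has been deleted.

Start by regrouping all confirmed isolates on the six loci that work. Getting the missing third back onto the plot is the change most likely to alter your conclusion.

Next, repeat the pstS PCR once from a fresh extract. Include a strain known to amplify at pstS, and amplify another locus from the same extract. A visible ladder tests neither of these things. If the positive control is blank, repair the assay. If both loci fail, suspect the DNA. If only the isolate's pstS fails again, record "pstS non-typeable" and make no further attempts.

Define each type by its six alleles plus either the pstS allele or that status. These are local labels, so do not substitute the nearest official sequence type. Store "not tested" separately, and check that the script outputs as many isolates as it receives. Treat isolates that match at six loci but differ in pstS status as possible relatives.

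Then sequence genomes from several wards and dates. Six alleles and a shared blank do not establish a single strain, and PCR failure alone cannot distinguish a deletion from an altered primer site.

Assess each ward against a threshold chosen beforehand, for example recovery across at least six months, and label calls made from partial profiles. Bear in mind that new admissions can bring a lineage back.

To check the explanation in your own collection, tabulate blanks by six-locus group and by PCR plate. Blanks following a group across plates suggest biology, while blanks following a plate suggest technique. Lastly, explain any group that persists on six loci but is missing from your final summary.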